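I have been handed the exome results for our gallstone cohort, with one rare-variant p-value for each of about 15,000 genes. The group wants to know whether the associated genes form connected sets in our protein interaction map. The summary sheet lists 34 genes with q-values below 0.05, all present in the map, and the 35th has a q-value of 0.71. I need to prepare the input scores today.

The usual approach heats only genes with FDR below 0.05, which in underpowered studies leaves causal genes cold, where HotNet2 cannot rescue them. That calls for extending to q < 0.5, or to the top 20 if fewer pass.

But my list jumps from below 0.05 straight to 0.71. Relaxing the cutoff would select the same 34 genes, already comfortably above 20, so the conventional threshold loses nothing here. I will give those genes a heat of −log p, set the rest to zero, and run it as usual.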